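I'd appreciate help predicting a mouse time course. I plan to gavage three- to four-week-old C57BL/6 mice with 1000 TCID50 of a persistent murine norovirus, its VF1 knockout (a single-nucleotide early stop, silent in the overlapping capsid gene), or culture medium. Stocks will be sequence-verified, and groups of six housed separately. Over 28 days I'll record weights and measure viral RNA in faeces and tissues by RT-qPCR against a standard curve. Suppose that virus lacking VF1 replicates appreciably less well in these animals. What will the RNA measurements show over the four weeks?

My starting thought is that a virus which replicates less well should yield less RNA, but that holds only while it remains a knockout. Here one nucleotide separates it from a fitter virus, so I need to ask how quickly that nucleotide could change.

Norovirus polymerase makes roughly one error per ten thousand to hundred thousand nucleotides copied. An inoculum of 1000 TCID50 may contain few or no infectious revertants, but gut infection produces many millions of genomes, so changes at that codon should arise within days. Exact reversion restores VF1 at no cost to the capsid, and some other substitutions may also reopen the frame. Sequencing the stock only establishes the starting majority, and separate housing cannot stop mutation within a mouse.

Would revertants take over in time to matter? As a rough illustration, a variant starting at one in a hundred thousand with a threefold advantage per cycle reaches half the population in about ten cycles. At half a day to a day per cycle, that is five to ten days. Bottlenecks could delay it, but cage mates can share revertants through faeces. The stronger the supposed defect, the stronger this selection, and RT-qPCR will count revertant and knockout genomes alike.

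I therefore expect knockout-inoculated mice to show lower RNA in the first few days, then catch up with wild type, probably within one to two weeks. By day 28, both groups will probably have similar persistent faecal and intestinal loads, with medium controls negative and little difference in weight. That convergence would reflect restored VF1 and would not show that it is dispensable. I would sample densely during the first week, sequence the site from faeces and tissues throughout, and use a knockout with several capsid-silent stops to measure the lasting cost of losing VF1.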